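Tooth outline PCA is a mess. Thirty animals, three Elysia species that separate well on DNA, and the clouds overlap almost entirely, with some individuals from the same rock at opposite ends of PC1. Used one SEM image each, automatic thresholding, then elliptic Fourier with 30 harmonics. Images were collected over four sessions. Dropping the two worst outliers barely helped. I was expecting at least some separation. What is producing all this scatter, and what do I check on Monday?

I'd suspect inconsistent outline alignment and tooth orientation before biology. On Monday, plot the shapes at both ends of PC1 beside their images, then check in this order:

1. Overlay all normalised outlines. If some are mirrored or rotated, face them the same way and align on landmarks, starting every trace at the tip.
2. Look for foreshortening and mixed tooth positions. Reimage offenders using leading teeth in flat lateral view.
3. Colour the scores by session and inspect the masks. Hand-trace any that include shadows or neighbouring teeth.
4. Plot PC1 against tooth length, and include size as a covariate if they correlate.

Rerun with harmonics capturing 99% of the power, averaging three mature teeth per animal. If repeats agree and overlap persists, these species may simply share a tooth shape, especially on similar algae.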